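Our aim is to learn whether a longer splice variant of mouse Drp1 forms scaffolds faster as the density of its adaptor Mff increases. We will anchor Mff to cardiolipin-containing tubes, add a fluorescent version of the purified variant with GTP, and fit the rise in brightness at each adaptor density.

Each brightness trace arises solely from labeled molecules, so its slope reflects whatever the label has done to them. For purified human isoform 3 on cardiolipin without adaptors, Alexa 488 maleimide on native cysteines nearly eliminates lipid-stimulated GTPase activity, and GFP at either end reduces it. Labs report differing outcomes, and the effect on our variant with Mff is unsettled, so we will not assume protection.

We will avoid that dye chemistry and begin with C-terminal mEGFP. After a clearing spin, the fusion will be tested without unlabeled Drp1, which could obscure defects. It must remain on tubes after ten minutes and a wash. It must also release phosphate faster with liposomes than without, measured by malachite green (1 µM protein, 1 mM GTP, 100 µM lipid, 37 °C). Both bare and Mff-bearing membranes will be used, and the fusion must respond wherever wild type does.

If it fails, N-terminal mEGFP is next. We will fit assembly rates using the passing probe, initially mixed 1:1 with unlabeled variant.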